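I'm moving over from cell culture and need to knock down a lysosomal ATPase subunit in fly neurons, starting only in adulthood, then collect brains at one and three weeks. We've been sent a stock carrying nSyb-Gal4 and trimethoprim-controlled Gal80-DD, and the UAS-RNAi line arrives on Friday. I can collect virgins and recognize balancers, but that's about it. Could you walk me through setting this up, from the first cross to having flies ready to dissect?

Raise the cross on trimethoprim (TMP) at 18°C, then move the adults to plain food at 25°C. TMP stabilizes Gal80-DD, which blocks Gal4, so withdrawal starts the knockdown. At 25°C the block is only partial and flies can emerge already impaired, so you also need cool rearing to lower nSyb-Gal4 activity.

1. Make 1 mM TMP food (0.29 g/L), vortexing the powder into molten food cooled to 50°C. Refrigerate it bagged for up to a week.
2. Collect driver virgins now. On Friday, check both genotypes for balancers and start a backup RNAi stock.
3. Cross eight virgins to four RNAi males per TMP vial at 18°C, aiming for four vials and flipping every three days. Reverse the cross if the RNAi is X-linked and you want sons.
4. Cross the driver to background-matched luciferase RNAi as your control, and to UAS-GFP to check switching.
5. From about day 19, collect offspring without balancers daily. Put 15 of one sex per plain vial at 25°C, keeping some siblings on TMP as partly repressed controls.
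6. Flip every two or three days and dissect at days 7 and 21. Allow 30 flies per group per timepoint, plus extras for head qPCR, since knockdown takes days to develop.

Check that brain GFP rises between eclosion and day 7. Some leak can remain and GFP can miss it, so also compare climbing and a lysosomal readout, such as LysoTracker, with controls on day 1. If the RNAi flies are already clearly impaired, use nSyb-Gal4 with tub-Gal80ts instead, rearing at 18°C and shifting adults to 29°C.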